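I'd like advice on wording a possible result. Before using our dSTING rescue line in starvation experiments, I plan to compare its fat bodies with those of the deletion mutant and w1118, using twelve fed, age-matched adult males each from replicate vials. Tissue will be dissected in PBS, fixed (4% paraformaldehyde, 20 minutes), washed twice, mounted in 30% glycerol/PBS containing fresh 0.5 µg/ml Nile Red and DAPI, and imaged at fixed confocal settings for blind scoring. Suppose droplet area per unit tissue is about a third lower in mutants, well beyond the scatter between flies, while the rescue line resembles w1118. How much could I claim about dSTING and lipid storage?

Let's set the dye supply beside the lipid. Nile Red at 0.5 µg/ml is about 1.6 µM, so a 20 µl mount holds 10 ng, against very roughly micrograms to tens of micrograms of fat. Droplets could take up much of that dye, but we only need enough to outline them. Any depletion would tend to dim the fatter controls, working against our result. Free dye diffuses across tens of micrometres in seconds, and although uptake into lipid slows penetration, thin fat body sheets should stain adequately with comparable waits before imaging.

Could we lose a third of the area through handling or detection? That would mean about 18% off each diameter, or nearly 1 µm from a 5 µm droplet, compared with optical resolution of roughly 0.3 µm. We have no detergent or extracting solvent, and fixation and glycerol are common to all genotypes. Very small droplets could be missed, and area is not triglyceride mass, but neither point makes a difference this large a likely artefact.

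We could therefore write: "Fed adult males lacking dSTING had approximately one-third less lipid droplet area per unit fat body area, and restoring dSTING returned this to near control levels, indicating that dSTING is required for normal fat body lipid storage." The rescue argues strongly against an unrelated background mutation and supports using the line for starvation experiments. We would need a triglyceride assay to quantify total stores, and further experiments to say whether dSTING acts within the fat body or through feeding, synthesis or breakdown.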